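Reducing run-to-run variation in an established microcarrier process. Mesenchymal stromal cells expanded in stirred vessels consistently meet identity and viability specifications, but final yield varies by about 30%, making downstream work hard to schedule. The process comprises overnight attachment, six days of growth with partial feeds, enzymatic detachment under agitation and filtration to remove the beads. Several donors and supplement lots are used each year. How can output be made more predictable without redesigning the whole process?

Start by controlling donor and supplement variation, then harvest at a target cell density rather than on a fixed day. Those inputs are the likeliest causes, and small growth differences compound: over six days, a doubling time of 40 rather than 36 hours costs about a quarter of the yield.

First, group past yields by donor, passage and supplement lot. For the next few runs, count cells after attachment, on day 3, before detachment and after filtration, using nuclei counts for cells on beads. This separates attachment, growth and recovery problems. Unless the results point elsewhere, work in this order:

1. Standardize the inoculum. Characterize each donor bank in small spinners, fix the population doubling range and seed culture confluence, and adjust seeding by donor, typically within 3,000 to 6,000 cells/cm².

2. Qualify supplement lots. Compare each against a reference using two or three donors, accept those within about 10 to 15%, and reserve a year's supply or pool lots.

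3. Tighten recovery. Fix the washes, enzyme activity per bead area, temperature and time. Confirm that beads are bare before filtering, and rinse the retained bed, which traps cells. Recovery below about 85% deserves attention.

4. Check attachment. Aim for at least 80% by morning. If it varies, standardize bead preparation and try intermittent stirring for the first few hours.

5. Feed and harvest by measurement. Keep glucose above roughly 2 mM, and use the day 3 count and glucose consumption to forecast harvest within a qualified window, such as days 5 to 7.

Introduce changes one at a time and track them on a control chart. A reference donor run periodically at small scale will help distinguish process drift from donor biology.

If the harvest date cannot move, rely on donor-specific seeding and plan around the lower end of each donor's range. Where the product allows it, a cryopreserved hold after harvest is the surest fallback, because it separates downstream scheduling from culture performance.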